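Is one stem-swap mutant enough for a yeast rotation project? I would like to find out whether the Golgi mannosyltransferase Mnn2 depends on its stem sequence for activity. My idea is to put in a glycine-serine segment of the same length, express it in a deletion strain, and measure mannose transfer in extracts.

Add at least a half-length version, because one swap can make a dispensable sequence look necessary. Overexpressed human FUT8 is only about half as active with a same-length glycine-serine segment, fully active with roughly half that length, and nearly dead with a minimal one. Mnn2 may prefer a different length, so try others if both disappoint. Compare activity per amount of enzyme with wild type, and go by your best replacement. If any consistently matches wild type, conclude that Mnn2 activity does not require its stem sequence under those conditions.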